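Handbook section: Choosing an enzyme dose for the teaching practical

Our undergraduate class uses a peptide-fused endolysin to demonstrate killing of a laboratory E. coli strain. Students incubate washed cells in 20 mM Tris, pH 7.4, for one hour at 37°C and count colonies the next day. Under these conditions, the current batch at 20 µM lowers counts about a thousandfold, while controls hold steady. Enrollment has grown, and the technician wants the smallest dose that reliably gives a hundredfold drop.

1. Keep the existing buffer and incubation time. A comparison of buffers, pH values and exposures is needed when a fusion appears inactive, because a single condition can mask killing. This batch already kills this strain under class conditions, so an ordinary titration is sufficient.

2. Treat washed cells, at about a million CFU/mL, with 2.5, 5, 10 and 20 µM enzyme. Measure each dose, because killing need not scale with concentration.

3. Equalize the storage buffer volume in all tubes, including an enzyme-free control. Otherwise, carried-over salt would vary with dose.

4. After one hour at 37°C, neutralize, dilute and plate. Neutralizing prevents further killing after the intended endpoint.

5. Work out log10(control CFU/treated CFU). A value of two corresponds to the required hundredfold drop. Use the detection limit for blank plates, since they show only that survivors were too few to detect.

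6. Adopt the lowest dose that reaches two logs in each of three independent cultures. Replication guards against choosing a dose that worked only once.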